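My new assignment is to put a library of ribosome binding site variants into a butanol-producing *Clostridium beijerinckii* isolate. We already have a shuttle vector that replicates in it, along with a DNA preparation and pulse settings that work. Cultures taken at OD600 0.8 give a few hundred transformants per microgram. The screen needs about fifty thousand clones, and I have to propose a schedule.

I should try harvesting in early exponential phase before scheduling dozens of pulses. In *C. acetobutylicum*, a protocol built on collecting cells at OD600 0.2–0.25 and washing twice can raise yield by orders of magnitude. Simply repeating our present procedure would consume well over a hundred micrograms of library.

However, the evidence is thin, laboratories report mixed outcomes, and my species may behave differently. I will therefore compare harvests at OD600 0.2, 0.4 and 0.8, using 320, 160 and 80 mL so that cell numbers roughly match. Each batch gets two washes in ice-cold anaerobic buffer and ends up in 1.6 mL. I will keep our working DNA preparation and pulse settings. Recovery time must also be identical, since cells that divide for longer inflate the count.

After plating tenfold dilutions, I will calculate efficiency as colonies ÷ (micrograms of DNA × fraction of the transformation plated). The library goes in at whichever density does best. I will also test an aliquot frozen in 10% DMSO before relying on stored cells.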